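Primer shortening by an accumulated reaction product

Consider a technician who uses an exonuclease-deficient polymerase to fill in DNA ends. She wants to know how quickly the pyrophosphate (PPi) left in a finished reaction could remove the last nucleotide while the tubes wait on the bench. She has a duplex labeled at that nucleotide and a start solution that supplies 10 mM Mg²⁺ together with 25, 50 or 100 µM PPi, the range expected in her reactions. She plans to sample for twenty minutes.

Her plan is sound. The order of mixing becomes important when an experiment calls for PPi above roughly 5 mM, as it can when one tries to saturate a weakly binding polymerase. Magnesium pyrophosphate then comes out of solution in about half a minute, which rules out both a premixed start solution and a long incubation.

Her highest concentration is about fifty times lower than that, and her question does not require saturation. Magnesium also exceeds PPi at least a hundredfold, so almost all of it remains available.

She should therefore add the premixed solution to the enzyme–DNA complex, including about 20 µM of the matching unlabeled dNTP so that released label is not put back. She can quench aliquots in EDTA across the full twenty minutes, or longer if release is incomplete. Fitting each time course to a single exponential gives k, and 0.693/k is the half-life of the original terminal nucleotide under those assay conditions. These values need no adjustment for lost PPi or metal.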